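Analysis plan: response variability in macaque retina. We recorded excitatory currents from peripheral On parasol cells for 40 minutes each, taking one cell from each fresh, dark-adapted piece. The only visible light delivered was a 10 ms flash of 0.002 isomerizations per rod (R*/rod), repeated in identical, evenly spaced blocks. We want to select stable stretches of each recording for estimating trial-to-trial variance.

The usual stability check compares early and late dark responses, and it misleads when backgrounds intervene. Exposure appears to weaken the circuit's suppression of small responses, inflating later dark gain even without appreciable bleaching. Such experiments need dark measurements first, then a repeated reference near 0.05 R*/rod/s.

These pieces never saw a background, and flash strength was constant, so we will compare dark blocks directly. We will subtract each preflash baseline, average within blocks, and exclude stretches that shift persistently beyond their trial-to-trial uncertainty.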